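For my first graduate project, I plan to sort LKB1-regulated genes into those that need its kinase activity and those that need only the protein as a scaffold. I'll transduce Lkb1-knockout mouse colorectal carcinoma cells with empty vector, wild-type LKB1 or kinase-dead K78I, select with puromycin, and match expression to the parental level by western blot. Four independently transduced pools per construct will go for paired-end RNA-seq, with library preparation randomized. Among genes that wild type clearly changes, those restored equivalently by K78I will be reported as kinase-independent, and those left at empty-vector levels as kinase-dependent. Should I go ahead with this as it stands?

The classification rests on K78I having lost catalysis while keeping everything else. The other likely sources of error are reasonably covered: independent pools average over integration sites, empty vector controls for transduction and selection, randomization handles library batches, and matching to parental expression limits overexpression artefacts.

Consider, then, a gene restored equally by wild type and K78I. It could need only the scaffold, or it could need only a little kinase activity. Replacing the ATP-positioning lysine cripples a kinase but does not always abolish catalysis. LKB1 also acts by activating other kinases, including AMPK and the SIKs, so a small input sustained over days could be amplified into substantial transcriptional rescue. The most sensitive kinase-dependent genes would then be reported as kinase-independent, consistently in all four pools. A western blot for LKB1 abundance would not reveal this.

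How plausible is that? K78I is widely used as a kinase-dead allele, but there is some suggestion that it retains activity in cells, a point recalled here without certainty. Nothing in the plan establishes its inactivity in this line, and true scaffold-only targets may be few, so even slight leakage could account for much of that list. The converse error is also possible, since a mutation that disturbs binding to STRAD and MO25 could make scaffold targets look kinase-dependent. Both errors arise from letting one allele define the categories.

The risk of a false kinase-independent list is substantial enough that the experiment should not proceed as it stands. Add an expression-matched D194A arm, which removes the magnesium-binding aspartate, and assign genes only where both mutants agree, leaving discordant genes unresolved. Before sequencing, compare both mutants with empty vector and wild type for downstream phosphorylation, using AMPK Thr172 under energy stress and a SIK substrate such as CRTC2. Empty vector sets the floor, because CaMKK2 also phosphorylates AMPK, and any mutant that signals above it cannot serve as evidence of kinase independence.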